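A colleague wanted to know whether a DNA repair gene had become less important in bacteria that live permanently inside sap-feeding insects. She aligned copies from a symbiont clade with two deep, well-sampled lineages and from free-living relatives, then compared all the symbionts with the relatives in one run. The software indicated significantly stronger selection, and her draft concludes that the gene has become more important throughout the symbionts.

That conclusion is premature. Her run fitted one selection intensity, K, to both lineages, so one could push it above 1 while the other is significantly relaxed. Living inside similar hosts does not prevent this.

She should run RELAX on each lineage, internal branches included, naming the free-living relatives as reference and leaving the other lineage unlabelled. After correcting for multiple tests, she should compare the estimates. If both exceed 1, her summary is reasonable. If they fall on opposite sides of 1, she should report both and withdraw the general claim.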